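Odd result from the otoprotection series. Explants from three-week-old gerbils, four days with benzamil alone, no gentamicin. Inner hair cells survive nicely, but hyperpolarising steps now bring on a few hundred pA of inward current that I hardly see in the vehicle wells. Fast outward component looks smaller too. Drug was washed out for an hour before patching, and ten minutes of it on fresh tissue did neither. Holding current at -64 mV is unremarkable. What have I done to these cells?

You have probably pushed them back towards an immature state. Benzamil blocks the transducer channel, whose resting current keeps inner hair cells depolarised and helps maintain their adult potassium currents. Your inward current is probably the immature rectifier IK1, alongside reduced BK. Persistence after washout and no acute effect both favour remodelling, while the normal holding current argues against leak.

I would work through it in this order.

1. Identify the current. Step from -64 to -124 mV for 500 ms and add 100 µM barium. IK1 activates within milliseconds, is blocked, and reverses near the potassium equilibrium potential. Avoid fitting leak at very negative voltages, which would subtract it. The main alternative, Ih, develops more slowly and is sensitive to 30 to 50 µM ZD7288. Caesium blocks both, so it won't distinguish them.

2. Look for the rest of the immature pattern. Measure BK with 1 µM paxilline and KCNQ current with 10 to 20 µM XE991, then check for spikes in current clamp. Puff 100 µM acetylcholine at around -90 mV, since a returning response would be strong support, although it may not appear this early. Record capacitance too, as smaller cells could explain some of the BK loss.

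3. Test whether transduction block is responsible. Benzamil also inhibits sodium/calcium exchange and other sodium transport, so chronic ionic stress is the next explanation. Repeat with an unrelated blocker, such as 50 to 100 µM tubocurarine, washing thoroughly because it also blocks acetylcholine receptors. The same result implicates transduction, whereas a benzamil-only effect suggests an off-target action. Confirm comparable block with brief FM1-43 uptake.

4. Try two or three days of drug-free recovery, with time-matched vehicle wells and fresh tissue. Millimolar calcium closes most resting transducer channels, so in ordinary medium even vehicle cells tend to lose BK by about day 5 and gain some IK1 by a week. For steps 3 and 4, buffer free calcium to about 40 µM with roughly 2.2 mM HEDTA, checked for your medium. This preserves more BK in controls, although recovery is uncertain.

For the otoprotection series, keep the benzamil-only arm and score function alongside survival, because you may be preserving altered cells. The practical fix is to use the lowest protective concentration, given only around the gentamicin exposure. If patching time is short, stain spare explants for BK clusters at the cell neck.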